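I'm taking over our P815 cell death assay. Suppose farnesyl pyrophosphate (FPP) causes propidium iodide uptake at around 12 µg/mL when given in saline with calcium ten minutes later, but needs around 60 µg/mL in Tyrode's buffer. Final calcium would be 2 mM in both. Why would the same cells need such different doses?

These cells can show a gap that large, and they need calcium to die in either format. I can't name the cause, though. Concentrated FPP can precipitate in Tyrode's, which might lower the available dose. Equally, saline might sensitise cells by lacking magnesium, glucose and pH buffering.

I'll titrate both formats beside calcium-first saline on one plate, matching calcium and timing from when both reagents are present. If calcium-last wins, I'll retain the wait. If the salines tie ahead of Tyrode's, I'll choose calcium-first saline. Failing either, I'll use Tyrode's.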